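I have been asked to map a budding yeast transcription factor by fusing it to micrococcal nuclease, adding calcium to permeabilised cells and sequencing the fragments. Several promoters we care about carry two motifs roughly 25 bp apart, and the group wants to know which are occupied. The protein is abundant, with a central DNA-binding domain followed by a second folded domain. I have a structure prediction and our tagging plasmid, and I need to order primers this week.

My first thought is to shorten the linker so that cuts land nearer each motif. But MNase hangs from the protein's terminus, which need not be near DNA. If that second domain holds it away, a short tether could lose cleavage altogether. If the protein ends in a long floppy tail, trimming will change little. The position and flexibility of the tagged end probably matter more, so this is my plan.

1. I will keep the established linker of about 33 residues, followed by mature MNase (residues 83–231). The triple FLAG and cloning residues stay, because they supply reach.
2. I will inspect what separates each terminus from the DNA-binding domain. For a different cutting pattern, I will try the other end. Any short version gets built alongside the long one.
3. Before deriving more strains, I will check calcium-dependent cutting on a gel. An abundant factor should smear genomic DNA by about 2.5 minutes, when free nuclear MNase barely does. Good growth and an intact fusion cannot show that the enzyme reaches DNA.
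4. I will sample from 10 to 60 seconds and choose the best signal over background at known sites, probably 30–40 seconds. Digesting for minutes raises background and adds weak-motif sites.
5. At each base, I will calculate fragment-end count × genome size ÷ mapped fragments, then subtract free MNase normalised the same way.
6. I will average this signal around strong, isolated motifs in the same orientation. One site may be cut on one flank, on both, or also between motif halves, so three peaks could mean one protein. That profile and individual motif mutations will let me interpret the pairs.

The linker evidence is thin, and poor reach is an unproven explanation for failures. Some proteins tolerate short linkers, so I am treating 33 residues as a tested default, which a side-by-side comparison could improve on.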